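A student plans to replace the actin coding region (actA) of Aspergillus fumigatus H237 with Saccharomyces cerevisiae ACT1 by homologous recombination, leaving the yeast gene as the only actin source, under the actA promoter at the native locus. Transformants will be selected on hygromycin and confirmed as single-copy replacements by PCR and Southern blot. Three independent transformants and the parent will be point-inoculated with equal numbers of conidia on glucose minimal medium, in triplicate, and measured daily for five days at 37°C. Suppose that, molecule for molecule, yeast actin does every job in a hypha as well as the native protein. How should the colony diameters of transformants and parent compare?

Colony diameter on agar mainly reflects the rate of hyphal tip extension, which depends on actin for vesicle delivery and endocytosis. Since yeast actin is assumed to perform these jobs equally well, a growth difference would need another cause.

One candidate is the amount of actin made, because a foreign coding region can differ in codon usage and mRNA stability. To slow the colony, that difference would have to be large enough for actin supply to limit tip extension. The design removes the usual causes of large expression changes, since the gene is present in one copy, at the native locus, under the native promoter. Actin is also a highly conserved protein made in abundance, and its assembly is controlled locally by nucleators and monomer-binding proteins. Growth therefore need not track modest changes in total actin. Levels may not be identical, but nothing here points to a shortfall severe enough to alter the prediction.

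Equal inocula and identical conditions give all four strains the same start, and the three independent transformants would expose an incidental mutation in any one of them. After germination, each colony should expand at a roughly constant rate.

**All three transformants should have essentially the same colony diameters as the parent on each of the five days, within the variation between replicate plates.**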